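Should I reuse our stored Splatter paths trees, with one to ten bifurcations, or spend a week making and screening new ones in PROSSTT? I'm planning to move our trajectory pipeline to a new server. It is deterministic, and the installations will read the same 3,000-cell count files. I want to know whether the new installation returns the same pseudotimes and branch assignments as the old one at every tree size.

Best answer: Run-to-run randomness would normally complicate this, but your pipeline is deterministic.

You are using ever larger synthetic structures, and those can depart from their labels. That misleads when outputs are graded against the labels, because the generator's faults get blamed on the software. In Splatter's paths mode, distant segments touch more often as bifurcations increase, which can unfairly sink a method in an accuracy ranking.

Your larger trees may well contain such short-circuits. However, you are comparing one output with another, and the true tree never enters the calculation. If a shortcut misleads the old installation, an equivalent new one will be misled identically. Reuse the stored trees at all ten levels, check that branch assignments match, and compare pseudotimes within numerical tolerance.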